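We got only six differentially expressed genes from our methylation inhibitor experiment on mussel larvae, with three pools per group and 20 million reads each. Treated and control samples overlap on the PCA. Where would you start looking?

I'd start by checking whether the inhibitor lowered methylation at all. Six genes and an overlapping PCA are what an ineffective treatment would give, and compounds and doses borrowed from mammalian cells, or even related invertebrates, often transfer poorly. Run low-coverage bisulfite sequencing or EM-seq on leftover or sibling larvae, with an unmethylated lambda spike-in, and compare the average across gene bodies that are methylated in controls. The loss may be only a few percent, and a global ELISA is too noisy for that.

If methylation is unchanged or barely lower, look at exposure and the choice of drug. Azacitidine and decitabine degrade in water over hours and need DNA replication to work, so a single dose or a late start may do little. Cytidine analogs can also harm embryos without demethylating them, so compare your drug with zebularine (around 50 µM) and the non-nucleoside inhibitor GSK-3484862 (around 5 µM). The latter can give a much larger loss with less toxicity, though both need validating in mussels. Pilot three or four doses of each from early cleavage, renewed every 12 to 24 hours, and confirm demethylation in healthy larvae before buying more RNA-seq.

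The next possibility is that variation among pools hides the response, and you can check that today. Colour the PCA by spawn, vessel, extraction date, RNA quality and mapping rate, and check for swapped labels. If treated and control pools came from matched spawns, include spawn in the model. Mussels are very polymorphic, so poor mapping may call for relaxed mismatch settings or a closer reference. In the raw p-value histogram, a peak near zero suggests real signal with too little power, a flat shape means little detectable effect, and a slope rising toward one suggests an unmodelled batch. Your depth is adequate, so spend next time on five or six independent crosses, more if the methylation loss is small, each split between treatments and sampled at the same stage.

Finally, if methylation fell substantially and the samples look clean, the result may be real. Bivalve methylation lies mostly in the bodies of steadily expressed genes, and losing it needn't change their abundance much. Run a ranked gene set analysis and look at exon usage, intron retention and transposon expression before reporting a small transcriptional effect.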